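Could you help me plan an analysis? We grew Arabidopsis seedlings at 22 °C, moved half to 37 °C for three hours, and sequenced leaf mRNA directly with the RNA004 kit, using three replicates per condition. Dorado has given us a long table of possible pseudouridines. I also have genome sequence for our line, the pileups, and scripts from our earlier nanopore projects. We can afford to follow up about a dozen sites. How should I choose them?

Most people would first shortlist sites that also show U-to-C miscalls, as they did with RNA002. That would discard real sites, because RNA004 often reads even a fully modified position as U, with only a few percent mismatch. Remove any such requirement from your scripts. Keep C calls out of the modified tally too, as they may be variants or misplaced reads.

Here is what I would do instead.

1. Sequence unmodified RNA transcribed in vitro from your seedling cDNA, using identical model and threshold settings. Your calls are provisional until then.
2. Mask your line's variants, and demand 20 or more reference-matching reads classified as modified or canonical.
3. Divide modified reads by that total, then subtract the control's false-positive rate for the 9-mer centred on the site.
4. Rank everything reaching 20%, and choose your dozen from the top.

Call a site high confidence only with outside evidence, such as chemical mapping of comparable leaves. Groups report mixed experience here, so test your favourite contexts on synthetic oligonucleotides with and without pseudouridine.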